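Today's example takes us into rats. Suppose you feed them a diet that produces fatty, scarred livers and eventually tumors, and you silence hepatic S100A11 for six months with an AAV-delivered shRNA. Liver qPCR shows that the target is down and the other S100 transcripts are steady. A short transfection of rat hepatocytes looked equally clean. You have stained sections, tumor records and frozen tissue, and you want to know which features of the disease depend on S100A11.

Start with the frozen tissue, because neither check tells you what happened to related proteins in those animals. In mouse liver, sustained S100A11 knockdown can partly deplete S100A10 protein. Its mRNA can stay normal, and a few days in culture can leave the protein intact. The evidence comes from one mouse model without a rescue, so you cannot assume that rats behave alike. Fortunately, looking is cheap.

First, run western blots and RT-qPCR for both S100A11 and S100A10 on the same livers, using antibodies that distinguish the rat paralogs. About eight treated and eight control-vector animals is a reasonable start.

Second, divide each normalized value by the control mean. Low S100A10 protein with normal mRNA suggests post-transcriptional loss. If both are low, think of shRNA cross-targeting or transcriptional regulation.

Third, compare early and final livers, adding an early cohort if necessary, because silencing fades. Don't abandon that cohort because its fat looks unchanged, since improvement can take months.

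Fourth, if S100A10 has fallen, silence it alone in another group, ideally to the same depth. Why go to that trouble? In mice, losing S100A10 reduces fibrosis but promotes tumors in fatty liver. It could therefore flatter your fibrosis result while concealing tumor protection. For steatosis, labs disagree even about the direction, so your own rats must settle it. You can't just subtract this group's effect, because the contributions need not add. To test attribution, restore S100A10 to control levels during S100A11 knockdown, and try a second shRNA.

Fifth, score tumor number and volume separately, since one can change without the other.

Until S100A10 is shown to be preserved or restored, credit your findings to the knockdown treatment. State these possible biases, report how fat responded to S100A10 silencing alone, and never take equal tumor counts as proof that S100A11 is irrelevant.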